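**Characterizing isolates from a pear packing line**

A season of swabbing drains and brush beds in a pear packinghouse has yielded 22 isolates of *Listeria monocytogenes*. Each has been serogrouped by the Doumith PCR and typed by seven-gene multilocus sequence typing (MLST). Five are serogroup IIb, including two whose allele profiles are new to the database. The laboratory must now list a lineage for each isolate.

IIb is conventionally read as lineage I, but some lineage III strains also carry its marker, ORF2819, and lineage III can be common in fruit packinghouses. New profiles therefore need checking. One sharing six alleles with a member of an established clonal complex normally shares that lineage. Otherwise, concatenate the seven sequences, align them with references from all four lineages, and build a neighbor-joining tree. Assign the lineage with which the isolate clearly clusters, even against the serogroup. If support is weak, sequence the genome.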